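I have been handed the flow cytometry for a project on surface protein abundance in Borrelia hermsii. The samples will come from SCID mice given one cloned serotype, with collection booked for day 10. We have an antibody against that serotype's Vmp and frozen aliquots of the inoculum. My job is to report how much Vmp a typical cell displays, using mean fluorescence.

Each fluorescence value comes from whichever vmp gene that cell expresses, and gene conversion replaces that gene spontaneously. SCID mice lack the antibodies that would clear the founder, but variants still accumulate beside it. I should expect most day-10 samples to be mixed. Switched cells could stain poorly despite carrying plenty of Vmp, dragging down my mean.

The most useful change is earlier collection. Day 3 is a reasonable first try, although its support comes from immunocompetent mice. Even the day-10 expectation rests on little evidence, so I will ask for serial pilot samples and take the earliest day that provides enough cells and passes typing.

For each mouse, I will amplify the expression locus and run cut and uncut product beside the inoculum. Extra fragments after complete digestion, or overlapping sequencing peaks, will flag a mixture. I will also inspect the fluorescence histograms before averaging. If a sample is mixed, I will report the antibody-positive fraction and its brightness separately, without assuming that dim cells have lost Vmp.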